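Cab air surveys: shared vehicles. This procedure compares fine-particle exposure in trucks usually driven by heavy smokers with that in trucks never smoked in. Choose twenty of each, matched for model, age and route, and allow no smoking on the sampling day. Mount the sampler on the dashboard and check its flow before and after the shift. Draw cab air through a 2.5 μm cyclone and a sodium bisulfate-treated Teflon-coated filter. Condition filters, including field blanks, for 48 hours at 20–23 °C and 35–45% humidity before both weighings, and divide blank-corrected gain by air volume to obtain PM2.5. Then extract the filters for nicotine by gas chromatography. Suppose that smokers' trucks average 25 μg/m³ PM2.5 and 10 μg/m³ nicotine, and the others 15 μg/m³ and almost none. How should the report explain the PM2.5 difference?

The nicotine starts in smoke deposited on upholstery and other surfaces. With no smoking that day, it returns to the air mainly as vapour, which passes through the cyclone. An ordinary Teflon filter would let most of it through, but sodium bisulfate captures it as an involatile salt. That salt survives conditioning and is weighed as though it were particulate matter. Field blanks draw no cab air, so they cannot correct for it.

Extraction then shows how much this matters. Each microgram of captured nicotine adds about a microgram to the filter, so 10 μg/m³ matches the entire difference of 25 minus 15 μg/m³. Some nicotine could arrive on resuspended dust, but it would have to be mostly particle-bound to rescue the comparison, and nicotine is unlikely to make up 40% of the particle mass.

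The report should therefore attribute the apparent PM2.5 excess mainly, perhaps entirely, to nicotine vapour trapped on the treated filter. The data support residual nicotine exposure in smokers' trucks but do not demonstrate higher fine-particle exposure. Subtracting nicotine leaves roughly 15 μg/m³ in both groups. For a proper comparison, weigh an untreated Teflon filter and collect nicotine on a separate treated filter downstream.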